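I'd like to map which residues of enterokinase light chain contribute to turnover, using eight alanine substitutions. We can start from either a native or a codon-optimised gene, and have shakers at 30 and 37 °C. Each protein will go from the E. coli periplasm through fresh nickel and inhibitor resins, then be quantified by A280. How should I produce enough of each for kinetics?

Carryover of parent enzyme into weak mutants would be most people's concern, but fresh resins take care of that. What catches my eye is that a signal from all the protein will be read as the amount that works. Whenever something else feeds a signal, the named component comes out too large. Materials chemists meet this when they burn a polyamine coating off carbon nanotubes and weigh the loss: some tube probably burns too, and gets booked as coating.

Impaired protease absorbs at 280 nm just as sound protease does. It would swell your denominator and shrink kcat, so a dispensable residue could land on your map. Binding an inhibitor doesn't prove full activity. With this enzyme, codon usage and expression temperature can move the apparent kcat of one amino acid sequence severalfold after both columns, probably by affecting folding. The higher-yielding condition often gives the lower value.

So build all eight mutants in one gene, altering only the necessary codons. The native gene at 30 °C is a reasonable start, but purify the parent from both temperatures and choose by specific activity. Then fix that temperature, host, induction and purification for the whole panel. Make independent preparations and titrate active sites if you can. When a mutant yields too little, grow a larger culture under the same conditions.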